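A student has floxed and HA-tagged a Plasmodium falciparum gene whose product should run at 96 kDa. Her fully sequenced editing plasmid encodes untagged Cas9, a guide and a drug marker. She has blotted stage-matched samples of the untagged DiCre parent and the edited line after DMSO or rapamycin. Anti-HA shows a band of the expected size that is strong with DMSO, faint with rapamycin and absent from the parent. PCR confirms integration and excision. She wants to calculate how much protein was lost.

The Cas9 in this plasmid has no tag, so the ordinary comparison with the parent is sufficient. The reason follows from what contributes to an anti-HA band.

At any position on the membrane, the signal is the sum of background, cross-reacting native proteins and every HA-bearing protein that migrates there. The parent reveals the first two contributions. Anything additional in the edited line may come from any HA-bearing protein introduced by transfection.

With many pDC2-type plasmids there are two such proteins, because Cas9 carries 3xHA and can remain expressed after selection. It runs near 168 kDa and, on limited evidence, can yield a fragment near 95 kDa. A 96 kDa target would then require a Cas9-expressing control. Here, neither retained Cas9 nor its fragments carry HA, so the target is the only source and the calculation proceeds as usual.

1. Assign the band to the target. It has the predicted size, is absent from the parent and fades after confirmed excision.
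2. Choose an unsaturated exposure within the linear range, so that signal is proportional to protein.
3. Measure the band in the DMSO and rapamycin lanes with equal boxes, and subtract local background from each.
4. Divide each value by the total protein or loading control signal for its lane. Call the normalised values D for DMSO and R for rapamycin.
5. Since both values are proportional to target abundance, the fraction remaining is R/D, and percentage loss is 100 × (1 − R/D).
6. Repeat with independently treated cultures, and report the spread and the time since treatment.

She can treat the faint band as remaining target, whether it comes from protein made before excision or from a few unexcised parasites. No additional control line is needed.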